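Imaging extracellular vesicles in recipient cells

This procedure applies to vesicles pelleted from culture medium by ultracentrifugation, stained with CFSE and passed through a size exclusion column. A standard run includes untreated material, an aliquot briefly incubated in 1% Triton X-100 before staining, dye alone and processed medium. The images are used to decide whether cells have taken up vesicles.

1. Never assume the Triton aliquot is blank. It can match untreated fluorescence even when the other controls are dark.
2. Compare both eluates by particle count, fluorescence and electron microscopy, because surviving vesicles and stained aggregates can each produce puncta.
3. If bilayers persist, pilot longer lysis in a larger volume. If fluorescent particles lack bilayers, try a density gradient. Evidence is limited, so recheck after either change.
4. While signal persists unexplained, report "cell-associated CFSE-labeled material", because vesicle uptake has been neither shown nor excluded.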